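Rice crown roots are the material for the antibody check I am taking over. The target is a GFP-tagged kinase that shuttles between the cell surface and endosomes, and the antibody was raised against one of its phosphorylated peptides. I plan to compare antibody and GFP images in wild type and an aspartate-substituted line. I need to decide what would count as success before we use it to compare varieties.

Blank wild-type membranes should not settle this. In Arabidopsis roots overexpressing YFP–D6PK, the phospho-S310/S311 antibody stains the aspartate mimic at the membrane but wild type only internally, after brefeldin A. Rice may differ, so this is my starting point.

I will try 10 µM brefeldin A for 30 minutes, with a mock and a treated knockout lacking all epitope-sharing relatives. Blots will test phosphate dependence and whether my antibody recognizes aspartate. Given phosphate dependence, I will accept it if internal staining appears with GFP and the knockout gains none.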